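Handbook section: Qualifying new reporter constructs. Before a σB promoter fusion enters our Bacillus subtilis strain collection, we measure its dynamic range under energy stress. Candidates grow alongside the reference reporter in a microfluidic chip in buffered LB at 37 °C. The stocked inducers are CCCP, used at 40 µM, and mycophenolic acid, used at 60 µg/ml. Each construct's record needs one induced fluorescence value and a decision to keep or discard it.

1. Choose the reading time by inducer. CCCP reaches half-maximal signal in about 20 minutes and fades, whereas mycophenolic acid needs about three hours and persists. A standard one-hour reading with the latter would reject good constructs.
2. Measure the tubing delay with dye, because induction starts when drug reaches the cells.
3. Record baselines after 10–12 hours of growth, so that stationary-phase signal has cleared.
4. Image the reference every ten minutes, continuing for at least ten hours with mycophenolic acid. Published timings may not transfer to our chip.
5. Calculate (mean − baseline)/(maximum − baseline). For mycophenolic acid, read where this stays above 0.9, probably at 6–8 hours. For CCCP, locate the peak, because a late reading misses it.
6. For plateau readings, average four to six frames and subtract baseline. Confirm that each candidate's trace is flat, since fluorescent proteins mature at different rates.
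7. Include DMSO and ΔrsbP controls to establish specificity, and repeat step 4 whenever the dose or device changes.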